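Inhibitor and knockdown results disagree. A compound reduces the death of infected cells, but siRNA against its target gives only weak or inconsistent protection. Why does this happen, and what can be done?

Usually either the knockdown leaves enough protein to do the job, or the compound protects through something else. With inconsistent protection, I'd check the knockdown first.

- Knockdown may be incomplete, and a little residual enzyme can be plenty. Test three separate siRNAs at 10 to 20 nM, and measure protein or activity at infection, usually 48 to 72 hours later.
- The compound may hit other host proteins, including redundant relatives. Check that it protects at doses that just inhibit the target, and try a structurally unrelated inhibitor or combined knockdown.
- The compound may act on the pathogen. Compare entry and burden, remembering that blocking a microbial virulence enzyme can leave counts unchanged. The caspase inhibitor Z-VAD-fmk, for example, also inhibits the S. aureus protease staphopain A, at least in purified form. If your pathogen secretes an enzyme of the targeted class, test the compound on that enzyme and in infections with a mutant lacking it.
- Transfection may alter infection through toxicity or interferon induction. Compare non-targeting siRNA with untransfected cells, and lower the dose if they differ.
- The compound may distort the readout. Add it to lysed cells, and confirm rescue by propidium iodide imaging.

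The most decisive experiment is to treat CRISPR knockout cells with the compound. If they still die and it still protects, it acts elsewhere. If knockout protects and the drug adds nothing, your target is probably right, and re-expression should restore death. For an essential gene, use inducible depletion or a drug-resistant version of the target.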